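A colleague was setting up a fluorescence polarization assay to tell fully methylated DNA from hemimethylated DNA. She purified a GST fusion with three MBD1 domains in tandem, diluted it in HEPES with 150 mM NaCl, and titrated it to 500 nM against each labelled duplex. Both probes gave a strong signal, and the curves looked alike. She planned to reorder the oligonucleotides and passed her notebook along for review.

Change the buffer before replacing the probes. This fusion has essentially no methylation preference at 150 mM NaCl, probably because its extra domains strengthen nonspecific electrostatic binding. A strong signal therefore says little about recognition of the mark.

She should try 400 mM NaCl with 1.5 µM protein and 10–20 nM probe in 20 mM HEPES, pH 7.4, with 0.5 mM each of EDTA and DTT. Salt also weakens binding, so stopping at 500 nM could hide the useful range.

To refine this, she should titrate both probes to several micromolar protein at salt levels from 150 to at least 400 mM, then fit both dissociation constants. The best salt gives a large Kweak/Ktight while the fully methylated probe still nears saturation. Protein should then be set near √(Kweak × Ktight).

Other labs report mixed results, so she should confirm that mixtures containing 0–100% fully methylated probe respond linearly after 10–15 minutes. Competitor DNA is untested as a substitute for high salt.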